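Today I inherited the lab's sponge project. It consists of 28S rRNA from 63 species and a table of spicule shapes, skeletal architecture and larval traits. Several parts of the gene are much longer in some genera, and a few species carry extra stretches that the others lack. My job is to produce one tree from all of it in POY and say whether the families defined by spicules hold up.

The routine would be to chop the gene at conserved motifs and leave every piece unaligned, but that lets the spicules influence which bases count as homologous. Even with all costs equal, real disagreement could be aligned away. Genera might also cluster merely for having similar lengths.

So I will start from a secondary-structure template, fold doubtful parts with RNAalifold, and look for paired substitutions that preserve the stems. Whatever aligns securely across all the sponges goes in as prealigned, with gaps as a fifth state. That is my main protection.

Each remaining loop or slipped stem gets its own unaligned fragment. I need to locate those extra stretches carefully, since insertions in different helices must never share one. A novel helix without counterparts contributes one presence character and no nucleotides.

Then I can add morphology at weight one under equal costs. The method is not widely validated, and spicules can still influence the loose regions. I will therefore compare against trees from the fixed sites and from all molecular data, distrusting families that appear only when the alignment shifts.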